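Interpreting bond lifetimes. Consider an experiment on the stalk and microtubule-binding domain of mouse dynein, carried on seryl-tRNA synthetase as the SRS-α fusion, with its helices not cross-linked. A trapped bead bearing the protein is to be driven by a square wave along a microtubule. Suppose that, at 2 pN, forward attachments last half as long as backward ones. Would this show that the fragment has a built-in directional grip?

It would establish asymmetry under trap jumps only. When this fragment is loaded by slow ramps, no directional difference is detectable: backward rates match those from jumps, while forward rates are lower. The jump's loading spike, which can reach about 25,000 pN/s, may change how the bond fails. Alternatively, the two procedures may sample or analyze the same bond differently.

Interpretation therefore requires ramp data from the same preparation. With the trap motionless, the stage is swept in each direction to give a nominal 5.6 pN/s. Attachments originating at zero force are retained, and the slope over their last 200 ms supplies the actual loading rate r(F). The unbinding rate above 0.5 pN is

k(F) = r(F)p(F)/S(F),

where p is the probability density of rupture forces and S is the fraction unbroken at F.

Rates are compared only where both assays yield ample events. As ramp ruptures occur around 1 pN, jumps below 2 pN should be included. When the curves diverge, report both and describe the asymmetry as dependent on protocol.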